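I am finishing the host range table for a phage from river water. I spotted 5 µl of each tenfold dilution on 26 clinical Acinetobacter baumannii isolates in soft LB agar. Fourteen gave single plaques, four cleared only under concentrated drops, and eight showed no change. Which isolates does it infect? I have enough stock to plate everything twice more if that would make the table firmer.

It infects the fourteen, and the other twelve remain open questions. More plating would reproduce the same blind spot, because some A. baumannii isolates propagate a phage in broth without ever showing plaques. Nor can you count the four cleared lawns as positives, since concentrated lysate can clear without replicating. Spend the stock on a low-dose liquid passage.

Beforehand, pick whichever of the fourteen gives the sharpest plaques. Use it as the lawn for all titrations, so that detecting new phage never depends on the isolate in question.

On day zero, inoculate three 6 ml LB cultures per unresolved isolate at 1:100 from overnights. Bring the phage to approximately 10^4 PFU/ml and shake at 37°C. Treat a known host identically. Also carry phage in LB alone to track the input, and each isolate alone to catch prophages or inhibitory products.

On days one and two, withdraw a sample, then pass the culture 1:100 into new LB. On day three, take the final sample. Filter each sample when collected and titre it on your chosen lawn.

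The two passages dilute the input ten-thousandfold, to around 1 PFU/ml. One plaque in your 5 µl drop represents 200 PFU/ml, so leftover phage should be invisible. Write "replicates in liquid" where counts stay detectable and far exceed the input control, with nothing appearing from bacteria alone. Write "no infection detected" where phage is lost while the known host amplifies it. A rise that comes late, or in one culture of three, may be a phage mutant and needs repeating from your original stock.

Do not substitute a plate reader run, as a phage can multiply without denting the growth curve. Publish the agar and broth outcomes in two columns. There is too little evidence to predict how many of your twelve will prove to be hosts, but this experiment will tell you.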